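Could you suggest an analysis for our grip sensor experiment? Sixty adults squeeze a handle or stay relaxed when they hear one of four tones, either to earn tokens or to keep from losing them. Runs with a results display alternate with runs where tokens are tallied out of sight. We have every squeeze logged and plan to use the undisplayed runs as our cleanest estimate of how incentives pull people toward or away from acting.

Plan for those runs to show more Pavlovian bias, perhaps two-fifths more, rather than a neutral baseline. Squeezing should decline chiefly for loss tones, even if total accuracy improves.

First, tabulate all four accuracies by run type. Next, compare (squeeze-to-earn − squeeze-to-keep) + (relax-to-keep − relax-to-earn) between types, adjusting for run number. Then inspect which conditions moved. Reduced perceived control could raise this score, but so could caution with squeeze-to-earn near ceiling, so collect control ratings.

The expected size is tentative, especially for grip responses. Check it against adjacent runs.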